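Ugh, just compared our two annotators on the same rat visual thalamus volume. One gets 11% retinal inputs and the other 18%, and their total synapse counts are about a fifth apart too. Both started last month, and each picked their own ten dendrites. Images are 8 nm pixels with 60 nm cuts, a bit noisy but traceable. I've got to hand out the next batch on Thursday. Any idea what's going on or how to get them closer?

My best bet is dendrite selection, with different scoring thresholds on top. Retinal inputs concentrate on proximal dendrites, so two self-chosen sets of ten could give 11% and 18% without anyone making a mistake. The totals also aren't comparable until divided by traced length.

Before Thursday, I'd do this:

1. Split the existing results by dendrite calibre or distance from the soma, and check for interneuron dendrites. If the gap shrinks within groups, sampling is contributing.
2. Have both independently score the same proximal and distal segments, about 100 to 150 synapses. Close agreement, synapse by synapse, points to sampling.
3. Review mismatches with an experienced annotator. Missed small synapses, easy at 60 nm, lower the total and inflate the retinal share, so see whether the 18% annotator finds fewer. Also check whether they count multiple release sites differently.
4. Write a one-page guide with example images. Require a vesicle cluster and postsynaptic density or clear parallel membranes, normally on two consecutive slices. Define putative retinal boutons by round vesicles, pale mitochondria and no incoming synapses, with large size as support, and allow an uncertain category. Interneuron dendritic terminals can also look large and pale, though perhaps not in your rat material, so check by following doubtful boutons to a parent axon or dendrite.
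5. Retest on fresh segments, aiming for roughly 90% agreement on detection and checking retinal calls separately.

Assign the next batch yourself, randomly within calibre groups, with 10 to 20% overlap. If agreement is still poor, keep it small and review all retinal calls.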